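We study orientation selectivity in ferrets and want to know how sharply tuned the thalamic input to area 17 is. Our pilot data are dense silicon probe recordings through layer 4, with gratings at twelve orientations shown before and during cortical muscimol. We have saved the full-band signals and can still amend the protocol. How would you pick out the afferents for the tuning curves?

Start by averaging each unit across all channels and finding brief spikes followed by a widespread second peak lasting over a millisecond. Among these, keep units that still fire where cortex is practically silent. Accept even large rate drops: afferents can lose roughly 80%, so demanding steady firing could leave a tiny, biased sample. Fit tuning from pre-drug trials.

That figure comes from mice, and evidence across labs is inconsistent. Add a final LGN inactivation, verify that your candidates stop, and use those units to establish the drop in ferrets.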